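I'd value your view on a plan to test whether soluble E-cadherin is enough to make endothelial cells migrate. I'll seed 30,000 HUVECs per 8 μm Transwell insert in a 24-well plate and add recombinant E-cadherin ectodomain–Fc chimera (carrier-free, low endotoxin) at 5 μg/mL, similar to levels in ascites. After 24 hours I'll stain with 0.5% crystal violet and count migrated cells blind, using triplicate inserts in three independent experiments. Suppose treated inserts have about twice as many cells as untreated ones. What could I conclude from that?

I first wonder about the Fc portion, since untreated inserts don't control for it. To explain a doubling, it would need to be a substantial stimulus at a few tens of nanomolar. Resting HUVECs express little or no classical activating Fcγ receptor, and their FcRn mainly recycles IgG in acidic endosomes. With a carrier-free, low-endotoxin preparation, I think a tag effect is unlikely, although equimolar Fc alone would be a cheap confirmation.

I also consider proliferation over 24 hours. To produce twice the count by itself, treatment would have to add a whole extra division, which is about all that well-fed HUVECs manage in that time. It could contribute a little, but is unlikely to account for the result.

I would conclude that the E-cadherin ectodomain, supplied as this chimera at an ascites-like concentration, is sufficient to increase HUVEC migration about twofold in your assay. I would describe the reagent as an Fc dimer, since naturally shed protein may differ in potency. The result wouldn't yet distinguish chemotaxis from general motility, or show that soluble E-cadherin drives the activity of ascites.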